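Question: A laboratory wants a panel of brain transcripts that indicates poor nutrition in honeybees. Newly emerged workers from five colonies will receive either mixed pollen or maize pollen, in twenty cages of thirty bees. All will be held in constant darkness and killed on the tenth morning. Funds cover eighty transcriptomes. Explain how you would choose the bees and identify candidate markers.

Model answer: The design equalizes chronological age, whereas the measurement is sensitive to biological stage. These come apart whenever individuals develop at different rates. A screen will then pick up markers of stage if one group is further along, whether by chance or because of its treatment.

Caged workers become a mixture of nurse-like and forager-like bees by day 8, with hundreds of brain genes distinguishing them. If the maize sample contains more forager-like bees, the panel may simply recognize foragers, and would later diagnose well-fed ones as malnourished. Diet could plausibly shift the proportions, so this needs testing too.

I would collect about ten bees at random per cage and determine their states before selecting brains. Cuticular hydrocarbons, extracted for ten minutes in hexane and measured by GC–MS, would be expressed as fractions of total hydrocarbon peak area and clustered with profiles from hive nurses and pollen foragers. Lower body and gut weights and lower blind hypopharyngeal gland scores should confirm the forager-like cluster.

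Next I would test whether diet predicts state, allowing for cage and colony. If it does not, I would balance states among the eighty. If it does, matching would remove part of the real effect, so I would select randomly and report both adjusted and unadjusted results. In either case, my candidates would be transcripts that still differ by diet with state in the model.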